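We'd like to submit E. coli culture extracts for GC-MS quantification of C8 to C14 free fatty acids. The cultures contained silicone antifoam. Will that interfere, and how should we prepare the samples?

Yes, it can interfere, but it is usually manageable. Silicone extracts into organic solvents, fouls the inlet and gives siloxane peaks (m/z 73, 147, 207 and 281). Methyl esters are a better choice than TMS derivatives, which share some of those ions. Tell the facility which antifoam you used, and ask whether they derivatize samples themselves.

A typical preparation runs as follows:

- Spike 1 mL of whole culture with C9 and C13 fatty acid internal standards near your expected concentration. Use supernatant if you only want secreted acids.
- Acidify to about pH 2 with HCl and extract twice with 1 mL of ethyl acetate, using glass tubes with PTFE-lined caps.
- Dry over sodium sulfate and store at -20°C. Avoid evaporating to dryness, because C8 is easily lost, especially after methylation.
- Include medium blanks with and without antifoam, a spiked antifoam blank to check recovery, and a nonproducing control strain.

Acidic methanol also converts membrane lipids to methyl esters, so for strictly free acids, request aminopropyl solid-phase cleanup first. That also removes much of the silicone. Alternatively, an FFAP column can measure the acids without derivatization.

Send one sample and the antifoam blanks ahead of the full batch to see whether cleanup is needed.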